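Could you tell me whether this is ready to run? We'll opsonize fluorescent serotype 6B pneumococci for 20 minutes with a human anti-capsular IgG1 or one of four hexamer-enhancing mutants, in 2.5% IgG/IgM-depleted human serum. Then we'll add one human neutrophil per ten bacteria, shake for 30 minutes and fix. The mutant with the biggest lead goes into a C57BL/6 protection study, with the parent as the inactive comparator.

Your timings and cell ratio are standard. What catches my eye is that the host providing complement changes between choosing the antibody and testing it. Whenever a reagent borrows its activity from its surroundings, a poor performer in one setting may do respectably in the next, and the margin between candidates shifts with it.

For you, that underdog is the parent. Wild-type anti-capsular IgG1 can give hardly any uptake in human serum and yet protect mice, possibly because mouse complement serves it better. This is known from just one antibody and its variants, but you risk promising a large lead and building the study around an "inactive" arm that survives.

So make one addition before you start, because human serum alone can exaggerate the mutants' advantage in mice. Run the whole plate in 2.5% C57BL/6 serum too. Despite its weak reputation, mouse complement works at that level with human neutrophils. Titrate all five antibodies twofold from 8 µg/mL. For each serum, include no antibody, an irrelevant IgG1, and every candidate with serum heated at 56°C for 30 minutes. Pick from the mouse curves, favoring a mutant active in both sera, and treat the parent as a real treatment arm, given at the mutant's dose and about threefold above it.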